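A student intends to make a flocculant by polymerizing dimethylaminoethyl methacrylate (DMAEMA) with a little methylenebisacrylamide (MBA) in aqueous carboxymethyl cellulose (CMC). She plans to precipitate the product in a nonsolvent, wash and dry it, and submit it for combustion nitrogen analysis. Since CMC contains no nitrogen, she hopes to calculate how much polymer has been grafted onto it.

Question 1. Does nitrogen in the washed product measure grafting?

It measures all retained DMAEMA and MBA units, attached or otherwise. Washing cannot dissolve crosslinked particles. When these reagents polymerize in cellulose/DMAc/LiCl at cellulose:DMAEMA molar ratios of 1:3 or 1:5, separate microgel provides most of the PDMAEMA infrared signal despite days of washing. Such particles would contribute nitrogen too. Whether they form in aqueous CMC is something she has to test.

Question 2. How should she test it?

1. Divide a sample of the liquid mixture in two, allowing enough for replicate analyses.
2. Precipitate one half as planned.
3. Dilute the other fivefold with the aqueous reaction medium, which takes the place of the DMAc/LiCl used for cellulose. The CMC must stay dissolved.
4. Centrifuge at 1,448 × g for 10 minutes and keep any pellet.
5. Filter the supernatant through a 10–16 µm sinter. These settings are borrowed from the cellulose procedure and may need adjusting.
6. Inspect the filtrate for particles by dark-field microscopy, then precipitate it.
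7. Wash and dry both products identically and measure their nitrogen.
8. Wash and dry the pellet and look for CMC bands by infrared. CMC can form ionic complexes with protonated PDMAEMA, so some may have sedimented.

Question 3. How should the outcome guide her work?

Nitrogen that survives separation could belong to grafts, tiny gel fragments or chains held without covalent bonds. To gauge carry-over, she should polymerize DMAEMA/MBA alone, blend it with CMC solution, and put this blank through the same steps.

If the two halves agree and the filtrate shows no particles, coarse microgel is not distorting her result and she can precipitate directly. If the separated half contains far less nitrogen, she should separate all her samples and report their values with the blank, including the pellet whenever it contains CMC.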